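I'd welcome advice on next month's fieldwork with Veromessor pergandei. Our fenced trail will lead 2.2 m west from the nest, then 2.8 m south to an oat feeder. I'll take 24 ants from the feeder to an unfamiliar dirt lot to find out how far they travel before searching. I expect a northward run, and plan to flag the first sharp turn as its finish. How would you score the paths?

Bring extra flags and follow each ant for five minutes, past her second turn. Expect her to swing roughly east, your inner leg's homeward bearing, after only 1.4–2.1 m. Scatter comes after the next turn, so finishing at the first flag would understate directed travel.

Flag turns over 60° held for at least 20 cm. Apply a Rayleigh test to the bearings from first flag to second, and check that their mean's 95% confidence interval is narrow and includes east. Count that match as reorientation, however early it starts, and score probable search where headings scatter or double back towards release.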